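A reagent that interferes with two causes of an outcome can make one of them look responsible for both.

Physiologists disable sensory nerves with capsaicin to learn how much they widen blood vessels. The treatment also curbs nitric oxide, a widening signal from the vessel's lining, so the nerves seem more important than they are.

Cell biologists mop up calcium with BAPTA-AM to ask whether removing worn mitochondria specifically requires it. The usual dose also jams the general disposal machinery, making the requirement look stronger. Both fields must examine the second process separately, and so might food scientists.

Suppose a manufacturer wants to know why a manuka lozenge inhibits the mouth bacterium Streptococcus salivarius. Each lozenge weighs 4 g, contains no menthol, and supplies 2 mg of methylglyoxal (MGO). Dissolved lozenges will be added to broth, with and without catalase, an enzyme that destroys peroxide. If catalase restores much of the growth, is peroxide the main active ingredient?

Once more, everything a treatment undoes is being charged to its best-known target. The overlooked contributor here is MGO. In honey assays, catalase can reduce inhibition by MGO alone, through a mechanism not yet settled. If that holds for this lozenge and bacterium, the manufacturer would overvalue peroxide and might protect the wrong ingredient during production.

The check is a sugar solution matching the lozenge's MGO, diluted the same way and tested with and without catalase. Because weak manuka solutions mostly postpone growth, compare delays over 24 hours, as a final reading may miss them. Negligible rescue in the MGO solution would justify simple subtraction. Rescue as large as the lozenge's would leave peroxide's role unproven.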